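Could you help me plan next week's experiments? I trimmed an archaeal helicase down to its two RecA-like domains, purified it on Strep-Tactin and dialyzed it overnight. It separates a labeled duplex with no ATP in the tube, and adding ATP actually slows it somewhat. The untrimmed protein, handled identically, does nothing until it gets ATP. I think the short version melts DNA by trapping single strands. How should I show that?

Only your trimmed protein skips the ATP requirement, and cores can apparently retain nucleotide that their parents lose overnight. Slowing by ATP does not exclude this. The evidence is thin, so test it directly.

Measure both proteins' A260/A280 against dialysis buffer. Roughly 0.6 is clean, whereas roughly 1 suggests nucleotide or nucleic acid. Redialyze some core until it levels near 0.6, then compare equal concentrations of old and redialyzed protein, with and without ATP. If unwinding now requires ATP, carryover is the likely explanation. Pursue passive melting if the activity persists without it.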